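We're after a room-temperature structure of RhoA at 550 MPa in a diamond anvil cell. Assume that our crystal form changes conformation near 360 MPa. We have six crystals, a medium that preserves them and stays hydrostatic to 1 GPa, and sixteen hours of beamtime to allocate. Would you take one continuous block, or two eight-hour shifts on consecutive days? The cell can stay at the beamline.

Crushing by uneven stress is what most people fear, but your medium remains hydrostatic far above the target. What decides the booking is the conformational boundary along your route. Crossing one quickly probably strands neighbouring molecules in different states, because the lattice as a whole responds slowly. If RhoA does this, a single day's push could erase diffraction near 360 MPa and make a feasible structure seem impossible.

Take the two shifts, and use the intervening night to hold a crystal well below the transition. That treatment carries Ras crystals through a change that otherwise destroys their diffraction, though evidence from one protein makes it only a prospect for yours.

On day one, ramp a spare crystal while watching resolution and cell volume. If it reaches 550 MPa intact, simply collect. If it fails near 360 MPa, bring a fresh one to about 240 MPa, taking two-thirds as a first estimate, and leave it for 12–16 hours. On day two, confirm the pressure, climb in steps to 550 MPa and, if diffraction survives, collect once the unit cell stops changing.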